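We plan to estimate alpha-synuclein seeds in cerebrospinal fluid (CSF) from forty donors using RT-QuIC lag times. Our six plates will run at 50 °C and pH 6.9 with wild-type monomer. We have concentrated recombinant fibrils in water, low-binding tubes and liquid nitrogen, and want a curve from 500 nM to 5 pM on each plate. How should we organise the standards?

Your standards will be labelled by amount but read by activity, and they must serve on several occasions. Storage and surroundings can alter what a material does without altering how much is there, so a correctly labelled reference can still mislead.

Here the convenient route would be to dilute everything in water and snap-freeze it. That can markedly shorten lags after one thaw, and further after five, especially in the weakest standards. The fibrils may break and expose more growing ends, though this is unproven. Against such fast standards, your donors would appear to have too little seed. Fibrils diluted in CSF show no obvious change after five cycles, so the diluent and the freezing history have to be considered together.

Freeze the concentrate in single-use aliquots, and dilute one into seed-negative CSF for each plate. Make any water dilutions fresh, and record freezing before and after dilution separately. CSF itself speeds seeding in some laboratories' hands and inhibits it in others', so before starting, spike one dose into several donors' seed-negative CSF alongside water, with replicate wells and unseeded controls. Allow enough run time for the slowest donor, and report quantities across donors as approximate.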